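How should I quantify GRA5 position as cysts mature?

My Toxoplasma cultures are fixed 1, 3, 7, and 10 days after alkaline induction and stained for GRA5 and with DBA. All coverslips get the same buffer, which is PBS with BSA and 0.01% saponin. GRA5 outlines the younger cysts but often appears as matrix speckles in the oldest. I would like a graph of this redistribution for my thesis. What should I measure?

First check that the redistribution survives a change in staining. Detergent sensitivity changes with cyst age, so identical buffers do not make ages comparable. Even 0.01% saponin, left in throughout, can strip peripheral GRA5 from mature cysts. A brief pulse preserves it but leaves walls at days 1 to 3 unstained by DBA, so prepare three coverslips per age.

1. Fix in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.
2. Give the first coverslip 0.01% saponin once for 10 minutes. Wash it out, and use no detergent in the block, antibodies, lectin, or washes. Judge membrane localization here.
3. Block the second with 0.01% saponin for 30 minutes at room temperature and keep saponin in throughout. This shows walls at days 2 and 3.
4. Handle the third like the second, substituting 0.2% Triton X-100. This shows day-1 walls and controls for extraction, but weakens GRA5 even in young cysts.
5. Locate cysts by transmitted light and confirm them with a bradyzoite marker. Choosing by DBA would miss young pulsed cysts.
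6. Graph the number with peripheral GRA5 divided by the number imaged, for each age and treatment.
7. Where DBA is visible, mask each cyst at its widest plane and measure concentric one-pixel layers. Subtract background and scale each channel to its maximum. A peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly separate.

If rims persist after the pulse but vanish in continuous detergent, suspect extraction. Your speckles could be displaced or newly accessible protein, so a dark pulsed interior does not prove absence. None of these treatments reliably exposes granules inside bradyzoites.

The evidence is limited to one strain in fibroblasts and does not cover longer fixation or brain cysts. Proteins also differ, so pilot each on days 1 and 10 first.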